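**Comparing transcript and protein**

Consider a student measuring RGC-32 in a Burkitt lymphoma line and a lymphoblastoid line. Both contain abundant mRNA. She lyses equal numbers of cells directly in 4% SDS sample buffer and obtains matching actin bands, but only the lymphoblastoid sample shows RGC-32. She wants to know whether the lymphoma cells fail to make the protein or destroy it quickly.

A band reflects both how much protein cells contain and how much the preparation recovers. Even strong SDS can leave a scarce protein undetected while actin looks normal. Before studying synthesis or degradation, she should therefore lyse equal pellets of each line with and without 300 mM NaCl, process them identically and blot them together. If salt reproducibly improves a band confirmed by knockdown, she should use it thereafter. "Absent versus present" may become "low versus high." Evidence for this effect is qualitative and confined to RGC-32, so each target needs its own comparison.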